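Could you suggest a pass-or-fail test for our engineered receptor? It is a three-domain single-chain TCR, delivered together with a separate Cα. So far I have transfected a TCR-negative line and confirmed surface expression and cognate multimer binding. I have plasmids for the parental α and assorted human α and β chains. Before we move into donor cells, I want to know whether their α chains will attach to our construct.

Base the decision on mispairing that persists when each chain has its proper partner available. Almost any α supplied alone will carry your construct to the surface, so that test would fail good receptors.

Express the construct alone, with Cα, with α, with α plus β, and with α plus Cα both with and without β. Use a full-length, nonparental β from a different Vβ family, and try the parental α and several unrelated ones. In samples lacking Cα, stain the construct's own Vβ, expecting β to remove much of the signal. In samples containing Cα, measure how much multimer binding survives.

Repeat with a CDR3α point mutant that expresses with Cα but no longer binds multimer. If intact parental α restores binding, its Vα has replaced the construct's own, which could create new specificities.

There is no established pass mark, so judge differences against replicate variation. Cell lines can miss residual replacement, so finish in donor T cells, comparing mutant plus parental α against mutant plus Cα.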